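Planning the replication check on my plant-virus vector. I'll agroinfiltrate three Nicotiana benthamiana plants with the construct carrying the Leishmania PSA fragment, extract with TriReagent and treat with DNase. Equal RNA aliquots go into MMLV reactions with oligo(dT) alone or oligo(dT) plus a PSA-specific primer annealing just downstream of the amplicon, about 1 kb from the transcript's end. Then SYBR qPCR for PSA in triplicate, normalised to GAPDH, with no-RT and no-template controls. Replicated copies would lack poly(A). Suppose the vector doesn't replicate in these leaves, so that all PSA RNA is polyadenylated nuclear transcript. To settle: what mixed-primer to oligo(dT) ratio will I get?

Expect a ratio above 1, plausibly around 1.5 to several-fold, even with no replication. That range is a rough guess, and the actual baseline has to be measured.

It is tempting to predict 1 because every PSA transcript has a tail and is available to oligo(dT) in both tubes. That requires both reactions to convert the RNA into amplifiable cDNA equally well, and here they are unlikely to. From the tail, MMLV must copy about 1 kb before it reaches the amplicon. Some enzyme stalls or falls off, especially on structured or GC-rich sequence, which is typical of Leishmania. Any break in that stretch of RNA also separates the amplicon from its tail. The specific primer starts right beside the amplicon and recovers many of these missed molecules.

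For illustration, if oligo(dT) yields amplifiable cDNA from 20% of transcripts and the mixture from 60%, the ratio is 3, or about 1.6 cycles. I could easily misread that as two-thirds of the RNA being replicated copies.

The planned controls won't remove this. GAPDH is primed by oligo(dT) in both tubes, so it doesn't share the PSA primer's advantage. No-RT and no-template wells detect DNA and contamination, and three plants will simply reproduce the bias.

I'll add a replication-defective version of the construct with the same PSA insert and 3′ region, infiltrated and processed alongside the test samples, and check that RNA integrity is comparable. Its ratio sets the no-replication baseline. Tagged, strand-specific RT-PCR for the negative strand, with the same control, would provide independent evidence. Only a ratio clearly above the defective construct's will count as support for replication.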